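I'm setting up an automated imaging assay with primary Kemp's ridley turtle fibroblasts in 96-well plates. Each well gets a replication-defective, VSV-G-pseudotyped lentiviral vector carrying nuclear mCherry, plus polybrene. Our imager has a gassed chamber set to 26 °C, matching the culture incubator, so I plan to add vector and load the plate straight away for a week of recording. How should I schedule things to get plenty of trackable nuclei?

Put the plate in a humidified 37 °C, 5% CO₂ incubator for about 16 hours immediately after adding vector, keeping biosafety level 2 containment. Then change the medium, load the imager at 26 °C, and count red nuclei on days three and seven.

Loading straight away would probably cost you labelled cells, since mammalian retroviral vectors work poorly at turtle culture temperatures. Sea turtle fibroblasts can withstand overnight warming. The benefit is less certain for lentiviral vectors, so check matched plates at 26, 30 and 37 °C for red cells that keep dividing.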